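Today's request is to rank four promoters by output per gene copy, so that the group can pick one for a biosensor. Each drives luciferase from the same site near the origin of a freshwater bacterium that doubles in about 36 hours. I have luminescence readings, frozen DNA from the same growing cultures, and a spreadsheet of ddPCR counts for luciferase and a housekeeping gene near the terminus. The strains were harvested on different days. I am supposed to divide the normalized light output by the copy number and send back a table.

The ranking depends on the denominator, so I need to establish that first. The spreadsheet ratio mixes the number of integrated cassettes with the extra origin DNA in partly replicated chromosomes. One cassette could read roughly 1.3–1.7. Dividing by 1.5 would cut a promoter's output per integrated cassette by a third, and any variation between harvests could swap close competitors.

Can I ignore this at 36 hours per doubling? No, because the origin/terminus ratio is 2^(C/τ), with C the replication time and τ the doubling time. I know only τ. If replication takes 18 hours, the ratio is about 1.4. Evidence for slow growers is sparse, so I will measure the bias instead of guessing a fork speed.

First, I will choose a single-copy gene within about 10 kb of the site, outside the homology arms and absent from the vector, and duplex it with luciferase on the frozen extracts. Each channel gives λ = −ln(negative droplets/total droplets), and λ_luciferase/λ_neighbor is my copy number.

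Second, I will grow replicate wild-type cultures to the same stage and measure native site/neighbor. I provisionally expect 1.0–1.2, but their scatter will define what counts as one copy.

Third, I will measure neighbor/housekeeping gene in the wild type and every reporter extract. Similar elevation throughout would point to chromosome position. To reuse a spreadsheet value, I will divide it by neighbor/housekeeping gene from that very extract, since one shared factor could hide harvest differences.

Fourth, I will test any strain reproducibly above baseline for vector backbone and extra insertions, and confirm all four loci by spanning PCR or sequencing.

Only then will I build the table, dividing by exactly one for each confirmed single insertion. If the positional ratios differ much between harvests, actual gene dosage differed too, and I will ask for matched cultures before separating closely ranked promoters.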